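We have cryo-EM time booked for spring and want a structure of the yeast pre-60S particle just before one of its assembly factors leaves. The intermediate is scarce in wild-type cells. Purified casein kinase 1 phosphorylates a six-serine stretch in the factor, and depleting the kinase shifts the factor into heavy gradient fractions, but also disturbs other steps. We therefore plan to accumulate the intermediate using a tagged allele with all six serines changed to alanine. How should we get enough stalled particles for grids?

Choose your purification strain from a panel of partial and full mutants before scaling up. Your yield depends on the factor staying bound. If the serines also support binding, six alanines could let it slip off without phosphorylation, leaving little intermediate to collect. Fewer substitutions may block the signal while preserving attachment.

1. Define a core using conservation, mapped phosphosites and the three-residue spacing favoured by casein kinase 1. Change those serines to alanine together. If no core emerges, mutate each half of the stretch and an overlapping central set.
2. In the same cloning round, make overlapping pairs within the core, the core plus an adjacent serine, the non-core serines alone, and your six-alanine allele. Also make a core glutamate allele.
3. Compare growth and gradients for all of them with wild type and, if it is viable, the deletion. Do this however the six-alanine strain behaves.
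4. Select the allele with the highest particle-bound fraction, and confirm that later rRNA processing stalls. Overexpression may also inhibit wild-type cells. The matching glutamate allele should relieve these effects, though an unsuccessful mimic is inconclusive.
5. Test partial and full mutants with purified kinase. If the full mutant takes up less phosphate yet grows better, suspect that it escapes regulation. Look for easier salt extraction or continued release after kinase depletion.
6. If retention is modest, combine the partial mutants with a mild allele of a neighbouring subunit that helps displace the factor.
7. Purify a small batch from the best strain, verify that the factor remains attached in your grid buffer, and then scale up.

The case for this precaution rests on one protein, and looser binding is the probable explanation rather than a measured one. If your sites are truly redundant, the six-alanine allele may prove the best trap. Let the gradients decide.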